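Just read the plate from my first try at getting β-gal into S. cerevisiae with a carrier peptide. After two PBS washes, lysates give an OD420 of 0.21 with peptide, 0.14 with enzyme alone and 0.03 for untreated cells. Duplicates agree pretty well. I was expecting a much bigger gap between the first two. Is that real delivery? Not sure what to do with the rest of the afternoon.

It might be, but I wouldn't call it delivery yet. The enzyme-only signal suggests that plenty of β-gal survives PBS washes on the cell wall, and a cationic peptide could add the extra 0.07 just by making it stickier.

If you have cells left, or time for a small repeat, I'd spend the afternoon on this:

1. Set up your three conditions, plus peptide and enzyme added to ice-cold cells and washed off immediately as a binding control.
2. Split each sample. Wash half as before, and treat half with proteinase K, about 0.1 mg/mL for 20 minutes at 30°C. Digest some cell-free complexes too, since β-gal can be stubborn and you need to know the treatment kills it.
3. Stop with 1 mM PMSF, wash three times and move to fresh tubes before lysing.
4. Assay the lysates and final washes, normalising to cell number. Spin out debris first, because it scatters at 420 nm.

A gap that survives protease and exceeds the cold control is good evidence of uptake, although that could include vacuolar enzyme. If everything falls to about 0.03, it was surface binding. In that case, try a threefold peptide series next. Buffer and growth phase can matter too, so harvest below OD600 1 and compare your delivery buffer with salt-free 10 mM MES, pH 6.0, though the best conditions may vary by strain. I'd leave the wall on. With Xfect, at least, even this 465 kDa tetramer gets into intact cells about as well as into spheroplasts.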